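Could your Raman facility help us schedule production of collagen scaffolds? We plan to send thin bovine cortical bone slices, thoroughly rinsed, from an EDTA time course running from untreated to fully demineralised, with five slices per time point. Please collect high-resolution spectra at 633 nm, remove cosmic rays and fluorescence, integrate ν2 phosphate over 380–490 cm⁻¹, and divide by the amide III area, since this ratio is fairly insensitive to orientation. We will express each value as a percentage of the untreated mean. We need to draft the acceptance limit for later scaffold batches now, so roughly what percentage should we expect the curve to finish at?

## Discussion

Should the curve finish at zero? Only if everything between 380 and 490 cm⁻¹ comes from phosphate. So I need to ask what a fully demineralised slice still sends to the detector.

Could it be leftover EDTA or a mineral core? Thorough rinsing makes the first small. Thin slices taken to completion make the second unlikely. Could the slice change under the laser? Its fluorescence may fade, and it may dry. Baseline correction handles most of the fading, and modest power at 633 nm should do little damage.

What about the collagen itself? Proteins have weak skeletal deformation bands in this low-frequency region. The ν2 phosphate band lies mainly around 430 to 450 cm⁻¹, so your wide window also takes in matrix scattering on its flanks. Those are real Raman features. Fluorescence subtraction will not remove them, and high resolution does not help once the whole window is summed.

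How does that contribution behave over time? It scales with collagen, just as amide III does. Their ratio stays roughly constant while the mineral disappears. The curve should therefore level off above zero, which could be mistaken for stubborn mineral. Five slices will make that offset more precise without reducing it.

How large is it? In intact bone, ν2 is a modest band, broadly comparable in area to amide III. If collagen's signal in the window is a tenth or two of amide III, the floor will be a similar fraction of the starting value. That size is my estimate, and it depends on the baseline.

I would plan for a finish near 15%, with roughly 5 to 25% plausible. I am fairly sure of the plateau, but much less sure of its height. Keep the acceptance limit provisional. Then set it from the mean and scatter of endpoint slices shown to be mineral-free by a calcium assay.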